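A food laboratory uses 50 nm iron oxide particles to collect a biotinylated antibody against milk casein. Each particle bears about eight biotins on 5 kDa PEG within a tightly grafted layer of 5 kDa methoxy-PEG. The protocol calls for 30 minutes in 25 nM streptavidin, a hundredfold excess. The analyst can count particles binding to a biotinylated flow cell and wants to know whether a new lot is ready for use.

**1. Does the protocol ensure that most particles carry streptavidin?**

No. Surrounding chains of matching length shelter the scarce biotins, and k may be only 10²–10³ M⁻¹s⁻¹. Even at the upper value, occupancy f = 1 − exp(−kCt) is about 4% after 1,800 seconds at 25 nM. That means roughly 0.35 proteins per particle, leaving about 70% bare. Concentration and time govern filling once protein is in surplus.

**2. Which change helps most?**

Shorten the methoxy-PEG to 3 kDa so that the 5 kDa tethers project beyond it. For particles already coated, try micromolar streptavidin and a longer incubation.

**3. How should the analyst judge the lot?**

She should measure binding, especially since those rate constants are estimates borrowed from gold. She first loads short-background particles at tenfold concentration steps until their capture stops increasing. She then compares washed samples at equal particle counts, using initial rates corrected with a blocked cell and kept far below the transport limit. Assuming proportional capture, mean loading m is at most 8 × (lot rate/reference rate), and the bare fraction is exp(−m).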